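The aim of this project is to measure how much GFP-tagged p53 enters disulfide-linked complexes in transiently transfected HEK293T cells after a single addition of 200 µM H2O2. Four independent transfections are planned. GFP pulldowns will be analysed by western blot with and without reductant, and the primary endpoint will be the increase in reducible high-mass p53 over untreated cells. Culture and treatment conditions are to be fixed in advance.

All cells will be cultured in DMEM with 1 g/L glucose before treatment. Under low glucose, peroxide yields roughly as much p53 complex as diamide. The customary 4.5 g/L yields none that is clear, and would make p53 appear unresponsive.

Because the adaptation requirement is undetermined, the first run will include overnight and several-day cultures, and the period giving clearer induction will be retained. Peroxide samples will be collected at about 15 minutes with untreated and diamide controls in the same medium. Every estimate will be reported together with the glucose concentration.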